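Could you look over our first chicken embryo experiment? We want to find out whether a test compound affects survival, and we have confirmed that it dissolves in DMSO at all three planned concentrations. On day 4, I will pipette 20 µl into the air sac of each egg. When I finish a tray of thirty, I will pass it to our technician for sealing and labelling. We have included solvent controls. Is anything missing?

Change the handover so that every egg is sealed and lying horizontally seconds after its injection. Filling a tray keeps the first eggs upright for minutes, which has been reported to kill more embryos. The probable cause is that they float up beneath the air sac and its pool of DMSO. Your controls would suffer too.

Label and randomise the viable eggs beforehand, intersperse the treatments, and seat your technician beside you with molten paraffin. Disinfect and drill one egg, then pipette onto the inner membrane without puncturing it. Have the technician seal it and lay it down before you lift another. Continue incubation sideways, in random positions, at 37.5°C and 60% humidity with six-hourly turning.

The evidence is informal, so check your routine by candling a pilot set of solvent-treated and uninjected eggs. Solvent losses well over a tenth by day 18 should prompt a look at upright time and membrane injury, followed by a lower volume. Verify uptake in plasma or tissue before accepting a negative result.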